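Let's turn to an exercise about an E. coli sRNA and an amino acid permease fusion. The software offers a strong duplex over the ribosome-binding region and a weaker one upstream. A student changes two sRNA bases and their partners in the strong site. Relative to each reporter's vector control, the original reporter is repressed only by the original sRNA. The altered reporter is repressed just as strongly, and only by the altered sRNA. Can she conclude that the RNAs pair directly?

Results like hers arise when each mutation breaks a duplex and putting the two together restores it. When would we pursue that upstream match? We would if rescue had failed or wild-type repression had persisted, because the same sRNA bases can use two sites, which then need compensating separately and together.

But look at her altered reporter. It fully responds to the altered sRNA and escapes the original. One repair has switched specificity cleanly, so she needs no additional constructs. She can report direct pairing at the site she tested.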